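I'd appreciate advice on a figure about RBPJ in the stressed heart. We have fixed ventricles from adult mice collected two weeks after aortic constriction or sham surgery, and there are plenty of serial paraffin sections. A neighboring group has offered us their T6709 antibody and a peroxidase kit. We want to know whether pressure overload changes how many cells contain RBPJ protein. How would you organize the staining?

What an RBPJ stain means depends on the clone. T6709 signal in tissue goes with Notch activation, so it is almost absent in unstressed adult myocardium and strong after overload. Resting cells already contain RBPJ, however, and you could mistake activation for new expression.

Answer your question with an antibody that detects total RBPJ, such as rabbit monoclonal D10A4 from Cell Signaling. Process both groups together with pH 9 heat retrieval, a 5% BSA block and an overnight primary incubation at 4°C, starting at 1:300. Follow with an anti-rabbit peroxidase secondary for an hour at room temperature, then compare the fraction of positive nuclei per animal. Expect clear staining in shams and little change with overload.

Use T6709 on adjacent sections as a separate indicator of activation, with the constricted hearts serving as its positive control. The molecular reason for its selectivity is not established.

Not every laboratory sees the same pattern, so pilot both clones on your shams. Nuclear D10A4 staining beside a nearly empty T6709 section would support this interpretation in your material.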